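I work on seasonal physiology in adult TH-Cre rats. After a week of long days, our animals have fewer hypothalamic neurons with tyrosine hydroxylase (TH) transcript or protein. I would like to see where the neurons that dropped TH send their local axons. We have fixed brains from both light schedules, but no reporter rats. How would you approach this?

Look for Cre itself, since losing TH need not mean losing Cre. At your planned injection time, costain both groups for Cre and TH protein, then separately for Cre and TH transcript. Calculate each rat's TH-negative share of Cre-positive cells. A larger share after long days, with steady Cre totals, indicates access. Inject a fast Cre-dependent tracer, such as a nonspreading herpes simplex vector, right then, and include TH-negative labeled neurons. The limited evidence comes from neonatal mice, so let your stain decide. If Cre has vanished, inject before changing the lights.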